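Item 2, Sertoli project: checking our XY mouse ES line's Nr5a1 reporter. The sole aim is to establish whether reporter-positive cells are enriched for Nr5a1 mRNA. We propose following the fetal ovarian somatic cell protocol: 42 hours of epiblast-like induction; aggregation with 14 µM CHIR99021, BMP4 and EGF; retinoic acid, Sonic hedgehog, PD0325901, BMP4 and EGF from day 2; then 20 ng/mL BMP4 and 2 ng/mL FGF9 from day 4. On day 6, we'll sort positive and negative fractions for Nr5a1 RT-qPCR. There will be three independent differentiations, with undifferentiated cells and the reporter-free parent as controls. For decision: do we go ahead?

An ovarian protocol applied to an XY line looks mismatched for a Sertoli project, but Nr5a1 is expressed in the early gonadal somatic progenitors of both sexes. The induction steps lead through mesoderm towards that shared state, so a Y chromosome gives no reason to expect the gene to stay off at day 6. Whether the cells would later become Sertoli or granulosa cells does not affect this test. Even adrenal-like cells expressing Nr5a1 would be legitimate positives, since the claim concerns the transcript alone.

The likeliest way to waste the effort is that this line differentiates inefficiently and yields few positive cells. Lines do vary in their response to CHIR99021 and BMP4. However, RT-qPCR needs little material, and the first differentiation will reveal the yield as quickly as a separate pilot would. Optimising beforehand would mean doing much the same experiment twice.

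A misleading result could arise if autofluorescent cells from the aggregates were sorted as positives, but the reporter-free parent establishes that background. Fluorescent protein can also lag behind transcription or outlast it, leaving some expressing cells in the negative fraction and some formerly expressing cells in the positive one. That would tend to reduce the measured enrichment, and it is a modest risk at a stage when expression should be emerging. The design also compares fractions from the same culture, so a general rise in Nr5a1 during differentiation cannot masquerade as reporter specificity. Undifferentiated cells supply a baseline, and three independent differentiations will show whether the difference recurs.

Consistently higher Nr5a1 mRNA in the positive fraction would establish exactly what you have set out to establish. It would not demonstrate Sertoli identity or show that every expressing cell is labelled, but you are claiming neither. Adding lineage markers or redesigning the medium to favour testis development would spend time on questions outside this aim. Go ahead with the experiment as proposed.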